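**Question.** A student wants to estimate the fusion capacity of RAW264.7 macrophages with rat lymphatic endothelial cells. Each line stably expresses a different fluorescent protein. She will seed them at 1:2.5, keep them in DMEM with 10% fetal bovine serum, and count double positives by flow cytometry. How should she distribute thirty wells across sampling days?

**Model answer.** Dye leakage is the familiar worry, but these labels are genetically encoded. More troubling is that every well offers the same artificial calm. When a test leaves out the circumstance that invites a behaviour, capable subjects look incapable. Mouse pups may fail to approach their mother on spotless bedding, probably because they freeze without the smell of home.

What these cultures lack may be stress. However she spaces the samples, she can expect under 2% double positives and will understate capacity.

The schedule must start from serum withdrawal, which brings that figure to about 30%. She should allow overnight attachment in 5% serum, wash three times, and move fifteen wells into serum-free, low-glucose DMEM with 1% BSA. The other fifteen get 10% serum as controls. Counting the switch as day zero, she should harvest three wells of each daily through day five.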